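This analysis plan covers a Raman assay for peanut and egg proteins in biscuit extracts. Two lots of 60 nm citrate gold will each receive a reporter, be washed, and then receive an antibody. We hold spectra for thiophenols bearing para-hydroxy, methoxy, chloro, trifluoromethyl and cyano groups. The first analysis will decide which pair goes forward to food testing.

Candidates will be ordered primarily by Hammett σp: cyano (0.66), trifluoromethyl (0.54), chloro (0.23), methoxy (−0.27) and hydroxy (−0.37). Thiols displace the citrate whose charge keeps gold suspended, and electron-withdrawing groups limit the loss of charge. Selection by spectrum or hydrophilicity could admit hydroxy or methoxy, both donors likely to aggregate the gold. These two will be excluded.

Spectra will then decide among the leaders. Cyano and trifluoromethyl will advance if single-tag spectra show a distinguishable band for each. Chloro is the reserve.

Stability will be assessed after centrifugation and resuspension in 2 mM borate, pH 8.5, since marginal coatings can look sound until spun. A lot will pass if it stays red and its absorbance near 539 nm matches an uncoated control processed alongside it. Violet colour or black sediment will mean rejection. Ties will go to the zeta potential nearest the control's, roughly −50 mV. Sizing alone will not count, because it misses settled material.

The ranking has limited supporting evidence, so these checks will be repeated whenever dose, pH or particle size changes.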